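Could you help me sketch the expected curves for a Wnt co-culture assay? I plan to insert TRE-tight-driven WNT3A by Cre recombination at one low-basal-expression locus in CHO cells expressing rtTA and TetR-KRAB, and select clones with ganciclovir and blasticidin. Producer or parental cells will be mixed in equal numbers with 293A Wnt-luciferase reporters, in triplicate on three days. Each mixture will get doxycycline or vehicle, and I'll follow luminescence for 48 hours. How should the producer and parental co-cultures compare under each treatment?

A misleading result could arise if the producers made WNT3A before induction, so that an apparently flat vehicle curve was already a stimulated baseline. Parental cultures would look normal regardless. However, leak would have to supply enough ligand to stabilise β-catenin in neighbouring cells despite three safeguards: TRE-tight has little basal activity, the single locus is quiet, and TetR-KRAB actively represses it without doxycycline. Meaningful leak is therefore unlikely, and it would be exposed by comparing the unnormalised producer and parental vehicle curves.

A failure that all three negative conditions would miss is a clone that survives selection but induces poorly, for example through lingering KRAB silencing. Drug selection supports correct cassette exchange without proving secretion. Still, repression in this arrangement is generally reversible, CHO cells can secrete active WNT3A, and an equal mixture puts producers close enough to reporters for a poorly diffusing ligand to work. This is mainly a reason to screen several clones.

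The sketch should show three low, nearly overlapping curves and one rising curve. Parental cells with vehicle, parental cells with doxycycline, and producers with vehicle should stay near baseline, perhaps drifting upward as the reporters multiply. Producers with doxycycline should follow them initially, while WNT3A is made and secreted and β-catenin and luciferase accumulate. As a rough estimate, that curve should separate at 6 to 12 hours, stand well above the others by 24 hours, and continue rising or level off towards 48 hours.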